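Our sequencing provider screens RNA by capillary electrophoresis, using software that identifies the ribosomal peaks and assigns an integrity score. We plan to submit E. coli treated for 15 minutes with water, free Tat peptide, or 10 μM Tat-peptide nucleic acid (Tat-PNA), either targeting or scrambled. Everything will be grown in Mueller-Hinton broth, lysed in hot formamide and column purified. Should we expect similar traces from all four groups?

That screen takes the behaviour of an extract as a report on the original material. This is dependable only if extraction works alike across conditions. When a treatment and an extraction interact, sound material can look abnormal, and a quality filter may remove whole experimental groups.

Your two conjugate groups are the ones at risk. Salmonella RNA prepared with hot formamide after Tat-PNA exposure shows a large shift in apparent 23S and 16S size on urea gels, column purification notwithstanding. With lysozyme and the same columns, the bands are normal. No such shift is reported for free Tat or the other carrier conjugates examined, so a good peptide-only trace would offer little reassurance.

Because the cause is unknown, I can't say whether it carries over to your species and instrument, or which way the peaks would move. If it does, the software might misassign them and fail the very samples you need.

Before the full submission, send a small set in which each intact conjugate's culture has been extracted both ways. For the enzymatic version, give RNAprotect-stabilised pellets 5 minutes at room temperature in TE, pH 8.0, with 0.5 mg/mL lysozyme, followed by 3.5 volumes of RLT and ethanol to 60%. Use miRNeasy columns throughout. Ask for raw traces and overlay them on the water control. If the peaks coincide only after lysozyme, prepare all four groups that way.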